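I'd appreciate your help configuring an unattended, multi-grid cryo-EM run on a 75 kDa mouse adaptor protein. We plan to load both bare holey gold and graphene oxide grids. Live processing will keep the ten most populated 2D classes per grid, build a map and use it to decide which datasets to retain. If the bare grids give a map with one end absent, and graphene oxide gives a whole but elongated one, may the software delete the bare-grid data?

Switch off deletion and the ten-class cutoff, because ranking by population would discard a useful minority. In phase plate images of human kinesin-binding protein, the biggest unsupported classes are truncated, while scarcer intact particles carry the views missing on graphene oxide. Your adaptor isn't known to behave likewise, so this starting plan includes a test.

1. Export every bare-grid particle, including the software's rejects.
2. Set the dominant partial classes aside and send the rest through 2D classification again, asking for more classes.
3. Choose well-resolved, full-length averages by eye alongside the graphene oxide ones, ignoring their rank.
4. If they contribute underrepresented views, combine them with the intact graphene oxide particles. Accept the result if the weakest direction sharpens and the absent end is now clear.

If good classes emerge but are underfilled, queue more untilted exposures in thin unsupported ice. If the views never emerge, queue a pilot at 30–35° tilt, which reduces signal but can benefit a protein of this mass.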